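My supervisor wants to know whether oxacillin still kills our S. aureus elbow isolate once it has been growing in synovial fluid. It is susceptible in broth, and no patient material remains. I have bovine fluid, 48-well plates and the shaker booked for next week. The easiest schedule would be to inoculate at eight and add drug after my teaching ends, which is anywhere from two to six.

That window spans six to ten hours of growth, enough to change what I'm testing. Starting from 10^5 CFU/ml at 37°C and 200 rpm, I expect 5–30 µm aggregates around hour six and visible clumps around hour nine. Both are realistic, but oxacillin might handle them differently. I'll arrange teaching cover and test each deliberately.

Those times don't hold in every lab, so Monday is for checking them with this isolate, fluid lot and plate. I'll take SYTO 9 confocal images at 2, 4, 6 and 9 hours. Without aspirate, 5–30 µm is my default, though its clinical basis is slim.

Plate A gets an equal volume of double-strength drug in synovial fluid when most cells are in that range. If clumps show first, I'll restart and dose earlier. Plate B waits until I can see clumps.

Each needs dispersed counts at dosing, plus load-matched broth and freshly inoculated fluid controls. After 24 hours I'll spin, read MICs, disperse and plate for 99.9% killing. I'll only give a general answer if A and B agree.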